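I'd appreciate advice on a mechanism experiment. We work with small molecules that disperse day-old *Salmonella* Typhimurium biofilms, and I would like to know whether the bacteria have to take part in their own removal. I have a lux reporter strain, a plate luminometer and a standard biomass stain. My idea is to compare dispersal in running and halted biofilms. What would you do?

Most people would reach for 0.1% sodium azide, since it keeps buffers from spoiling. That is far too little here, and continued dispersal would wrongly suggest that the cells play no part. Full loss of luminescence takes roughly 6% (w/v) for 2 hours in day-old 14028lux biofilms grown in dilute broth.

Your conditions may differ, so run zero and 0.5–10% azide, read every quarter hour, and pick the lowest, briefest exposure that silences them. Take care, as it is highly toxic and must avoid acids and drains.

After pretreatment, give compound or vehicle both in azide and after its removal. Stain at 2 and 4 hours against matching vehicles, and count viable cells. Use 80 µM JG-1 as a benchmark: it removes nothing in 6% azide and disperses progressively after washout. Require that pattern of any weaker dose.

Respiratory arrest probably explains this, though nearly molar salt might matter too. Measure light and dispersal in equimolar sodium chloride, 5.4% for 6% azide. Proceed with azide if salt does nothing, and choose a low-salt arrest if the two behave alike.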